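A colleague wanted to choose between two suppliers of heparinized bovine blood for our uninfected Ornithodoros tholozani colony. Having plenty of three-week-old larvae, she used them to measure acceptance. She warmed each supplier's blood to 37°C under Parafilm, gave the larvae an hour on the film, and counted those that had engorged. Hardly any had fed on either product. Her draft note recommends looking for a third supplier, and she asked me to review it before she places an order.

These counts cannot tell us whether either product is poor. Larvae of this species do not readily feed through artificial membranes, apparently because they are too small to attach, so they may never have reached the blood. A third product would probably fail in the same way. The change that matters is to immerse the larvae directly in blood overnight, where they can survive and engorge.

I recommend repeating the work as follows.

1. Use larvae 14–32 days after hatching, kept in darkness at 25°C and 80% relative humidity. Divide each hatch between the suppliers.
2. Confirm that both lots of heparinized bovine blood are at most a week old and PCR-negative for Borrelia.
3. Put five larvae into 100 µL of blood in each 1.5 mL conical microcentrifuge tube.
4. Stand the tubes in a 35°C water bath overnight, giving both products the same time.
5. Remove the blood, wash the larvae three times with phosphate-buffered saline, and dry them on tissue.
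6. Move each engorged larva to its own tube, with two lid holes covered from inside by breathable tape, and return it to the holding conditions.
7. Offer unfed larvae another meal a week later, recording it separately.

For each supplier, divide the numbers engorged and dead by all larvae exposed, and divide the number that moult by those that engorged. Some deaths are normal, very roughly one in ten, and some survivors will remain unfed.

The best immersion time is unknown, so she should begin with a few tubes, note the hours, and enlarge the comparison once first-stage nymphs appear. She should also resist adding more larvae per tube, since larger groups have not been validated. Until then, there is no reason to reject either supplier.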